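An early scan can suggest that a TANGO2-family protein does not bind heme. With oxidised heme, however, the absorbance peak that signals binding can take hours to emerge, possibly because the protein prefers the reduced form.

Blood-brain barrier layers grown from mouse stem cells invite a similar error. Tested after two days, when many human models are tightest, they leak. For unknown reasons they need about a week. In each case a borrowed timetable disguises delay as inability.

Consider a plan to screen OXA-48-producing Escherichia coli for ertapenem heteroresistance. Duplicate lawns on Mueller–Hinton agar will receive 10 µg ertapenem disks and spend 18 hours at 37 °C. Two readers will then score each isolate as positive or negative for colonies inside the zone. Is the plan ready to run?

It judges drug-stressed survivors on the timetable of a healthy lawn, and at a single inspection a laggard looks the same as a failure. The 18-hour reading corresponds to the early scan, and the colonies to the unformed peak, so positives could be missed.

With meropenem, OXA-48-like producers can need 40 hours to show such colonies. The same delay can occur with ertapenem, so the plan should test for it in these isolates. Photograph at 18 hours, leave clear zones undetermined, and reread the same plates at 40. To check for drug decay, incubate a susceptible strain equally long, and add an ertapenem disk supplemented with the enzyme inhibitor avibactam. New colonies around ertapenem alone, with both control zones clear, would show that overnight scoring misses positives here too.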